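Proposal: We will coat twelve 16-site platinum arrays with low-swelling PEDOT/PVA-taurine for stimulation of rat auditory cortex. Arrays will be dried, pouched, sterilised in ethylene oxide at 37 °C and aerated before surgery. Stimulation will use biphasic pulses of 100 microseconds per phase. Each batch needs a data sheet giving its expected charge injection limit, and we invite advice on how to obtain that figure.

Review: Heat damage is the usual fear when a hydrogel is sterilised, but your cycle runs no warmer than the rat.

What concerns me more is that the product goes on being treated after it is made. Even mild treatments can alter a material, and a specification describes only the state in which it was measured. Nor does one property surviving guarantee that another has.

Here the convenient time to measure is just after coating, whereas the surgeon receives an array that has been dried and gassed. For this coating, expect that sequence to lower the injection limit, although charge storage capacity may initially look untouched. The evidence is thin, and the suggested reaction between the gas and amines in the linkers is unproven. Still, a data sheet based on fresh coatings could overstate the safe charge.

Obtain the figure by pulsing sterilised, rehydrated arrays, since no general correction factor exists. First soak test arrays in buffered saline for 24 hours. Apply charge-balanced pulses and raise the current until the voltage ending the cathodic phase, less the access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by the phase width and divide by geometric area. Then dry, sterilise, aerate and fully rehydrate the same arrays, and measure again identically. Average the sites within each array and report its after-to-before ratio, but base the data sheet's expected value and tolerance on the sterilised readings alone.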